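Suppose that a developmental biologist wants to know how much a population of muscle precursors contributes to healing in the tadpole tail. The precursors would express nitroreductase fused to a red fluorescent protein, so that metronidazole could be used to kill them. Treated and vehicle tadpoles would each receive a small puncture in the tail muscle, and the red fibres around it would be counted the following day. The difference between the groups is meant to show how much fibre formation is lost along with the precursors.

A single count could credit the depleted precursors with fibres they never repaired, making the ablation look weaker than it was. In larval zebrafish, bench experience shows that wounding after nitroreductase-mCherry ablation turns fibres red quickly and temporarily. How many fibres respond, and for how long, is unknown. Whether tadpoles behave likewise needs checking, and the usual controls cannot settle it, because in fish the effect requires both ablation and injury.

The check is to follow individual fibres. Collect 3D images of the same muscle segments in both groups, with fixed settings, before the puncture, roughly two hours later, and after one and two days. The first image identifies fibres that were red already. The vehicle animals show when genuine new label normally arrives, and the series should be extended if their repair is slower. Look in the treated animals for fibres that light up early and then fade.

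Tabulate any such fibres separately, giving totals with and without them. Attribute to the precursors only label that appears after the first few hours and stays.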